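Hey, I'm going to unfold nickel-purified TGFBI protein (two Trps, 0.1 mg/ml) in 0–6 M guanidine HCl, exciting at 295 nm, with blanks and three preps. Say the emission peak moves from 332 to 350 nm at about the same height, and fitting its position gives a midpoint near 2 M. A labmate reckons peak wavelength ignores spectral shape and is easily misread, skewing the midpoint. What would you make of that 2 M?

Picture your protein landing in guanidine. Its tryptophans go from fairly buried to water-exposed, and near the midpoint you see the summed emission of folded and unfolded molecules. Your labmate is right that the peak of that sum needn't track the unfolded fraction linearly. The serious bias comes when one state is much brighter and dominates the peak, but yours are about equally tall, and their broad bands overlap heavily. Differences in width or a reading error of a nanometre, against an 18 nm shift, should move a reasonably cooperative midpoint by only roughly 0.1–0.2 M.

The molecule also needs time to settle after mixing. If you read it while it is still unfolding, the midpoint will look high. An ordinary equilibration of several hours to overnight, read at the same temperature, will usually cover that, and an unchanged later reading of a sample near 2 M confirms it. Aggregation during the wait is possible, but at 0.1 mg/ml I wouldn't suspect it without scatter or lost signal.

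I'd accept about 2 M as the apparent unfolding midpoint. TGFBI has several domains, so it describes the regions around those two tryptophans, and a free energy would need evidence of reversible, two-state behaviour. You can reassure your labmate by refitting the same spectra using intensity at 320 nm, which I'd expect to give nearly the same value.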